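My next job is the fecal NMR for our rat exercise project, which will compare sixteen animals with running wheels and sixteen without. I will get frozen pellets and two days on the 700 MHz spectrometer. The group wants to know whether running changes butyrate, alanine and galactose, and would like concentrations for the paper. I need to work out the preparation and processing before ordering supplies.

Most people would spin down a slurry, check that TSP looks sharp, and integrate. But unfiltered rat fecal water has a broad background, mostly between 1 and 5 ppm, that varies among samples and ends up in the integrals. A towering, resolved butyrate peak might tolerate that. Weak galactose signals would not.

Sharp TSP won't rule it out, doubling the relaxation delay won't shrink it, and Bligh–Dyer extraction keeps it while giving lower concentrations. Peak fitting on unfiltered rat samples mostly agrees with filtrates, but I'd expect around half to fail a 1 Hz TSP linewidth limit. Residual macromolecules are the probable source of the background. That isn't proven, but ultrafiltration removes nearly all of it either way, so here is my procedure.

1. I'll make fecal water identically for runners and controls.
2. I'll clear glycerol from each 3 kDa filter by spinning 500 μL of water through at 14,000 × g for 5 minutes, ten times over.
3. I'll filter 350 μL of sample at 14,000 × g for 30 minutes at 4 °C.
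4. Since the paper needs concentrations and the filter may keep some metabolite, I'll spike spare aliquots before filtration and measure recovery.
5. I'll overlay the filtrate spectra at one scale and integrate if baselines sit at zero with sharp TSP. Distortion there or in a filtered buffer blank sends me to phasing, water suppression and the filters.

What if I can't filter them all? I'd run everything unfiltered, subtract from each point the lowest value within 175 Hz either side, then subtract the mean of the corrected spectrum's first sixteenth, checking that it holds no peaks. That removes most distortion but costs more of the region near water. Rat values generally fall below those of filtrates, though galactose is among the few that rise. Even matching baselines wouldn't show accuracy, so I'd have to confirm key results at nearby widths and in filtered aliquots.

Thirty-two samples are manageable. I'm ordering filters for all of them, plus extras for spikes and blanks.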